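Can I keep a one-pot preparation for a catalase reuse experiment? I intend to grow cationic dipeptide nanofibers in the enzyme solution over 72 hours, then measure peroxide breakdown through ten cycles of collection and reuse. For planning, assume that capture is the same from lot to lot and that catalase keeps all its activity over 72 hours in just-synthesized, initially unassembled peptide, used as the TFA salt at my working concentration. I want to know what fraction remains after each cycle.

Yes, one pot is right under those conditions. The time to avoid it is when the starting peptide solution inhibits the enzyme. That happens to bacterial RubisCO with some conjugates in this family, and the remedy there is to finish assembly, pellet the scaffold, and add protein to the resuspended material.

Your assumption about activity removes that worry. It covers new peptide at the real concentration for the full duration, and it includes the trifluoroacetate, so it doesn't matter which component troubles RubisCO. With capture also repeatable, a separate assembly and spin would just cost you time.

Prepare replicate mixtures, let the fibers form, collect them, and resuspend in a fixed volume. Measure the initial rate of peroxide loss, then recover and rinse the fibers before the next cycle. Keep the starting peroxide concentration and temperature constant, and divide each cycle's rate by the first. Bear in mind that this fraction includes any fibers lost in handling. Go ahead and grow them with the catalase already in the tube.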